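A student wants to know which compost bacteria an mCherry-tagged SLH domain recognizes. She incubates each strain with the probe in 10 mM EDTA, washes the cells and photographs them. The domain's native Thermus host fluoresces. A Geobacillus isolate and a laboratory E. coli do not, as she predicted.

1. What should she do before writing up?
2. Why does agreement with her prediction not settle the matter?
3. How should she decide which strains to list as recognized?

**Answer 1.** Repeat the labeling with every culture split into untreated and EDTA-treated portions, including both predicted negatives.

**Answer 2.** A lost ligand looks just like an absent one. EDTA dislodges lipopolysaccharide and disturbs S-layers, and either might carry a target, even in a species without the classic SLH wall polysaccharide. Her two dark strains are therefore unresolved.

**Answer 3.** She should list every strain whose intact, untreated cells are specifically labeled, even if EDTA abolishes the signal. She can report no detectable binding only when both portions stay dark.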